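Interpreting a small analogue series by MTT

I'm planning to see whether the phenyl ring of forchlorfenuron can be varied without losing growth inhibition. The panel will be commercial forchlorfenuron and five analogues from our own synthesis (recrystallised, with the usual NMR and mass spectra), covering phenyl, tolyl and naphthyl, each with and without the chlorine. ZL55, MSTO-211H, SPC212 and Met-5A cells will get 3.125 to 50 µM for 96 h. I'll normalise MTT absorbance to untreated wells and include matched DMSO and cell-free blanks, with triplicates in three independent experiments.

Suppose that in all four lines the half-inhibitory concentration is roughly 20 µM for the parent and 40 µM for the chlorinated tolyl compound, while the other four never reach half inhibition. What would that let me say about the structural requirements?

Since the parent is purchased and the analogues are homemade, consider first whether purity could produce this ranking. Recrystallised compounds with satisfactory NMR and mass spectra will usually contain no more than a few percent of impurity. That would barely shift the dose, whereas a twofold loss of potency would require about half the material to be something else. A toxic contaminant would make analogues look more active, yet four are weak and the fifth is less potent than the parent. The tolyl activity would need an unusually potent trace contaminant, and is much more simply explained by its close resemblance to the parent. The comparison is sound.

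Now take the matched pairs. Adding a methyl group to the phenyl ring costs about twofold. Replacing phenyl with naphthyl, or removing the parent's chlorine, pushes the half-inhibitory concentration above 50 µM, a loss of more than 2.5-fold. Removing chlorine from the tolyl compound points the same way, although that pair sets only a small minimum difference. Report those four compounds as "IC50 >50 µM", which leaves them unranked.

You could therefore say that the phenyl ring tolerates a small change but not the larger naphthyl replacement within this dose range, and that the chlorine on the pyridyl ring contributes to activity. The parent remains the most potent compound in all four lines, with the chlorinated tolyl analogue retaining about half its potency by MTT.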